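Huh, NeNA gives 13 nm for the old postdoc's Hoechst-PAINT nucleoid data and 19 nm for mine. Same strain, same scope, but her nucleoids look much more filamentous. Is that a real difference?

The precision gap is probably real, but it doesn't show that the nucleoids differ. Those values correspond to best-case resolutions of roughly 31 and 45 nm, enough to blur closely spaced fine strands, though not to erase coarse structure.

The quickest test is to degrade her data to match yours. Process both raw movies identically, including filtering and merging, and check that the NeNA gap survives. Then add random Gaussian offsets with a standard deviation of 14 nm to her x and y coordinates, which brings 13 nm up to 19. Match the localisations per nucleoid area and render both the same way. If her filaments vanish, data quality is enough to explain it.

I would check these causes, in this order:

- You may have fewer photons or more background. Compare both in the localisation tables. For low photons, check the imaging buffer, laser power at the objective, HILO angle and exposure. In fixed bacteria, JF-Hoechst probes, especially JF503-Hoechst, can be brighter in Tris with cysteamine (MEA) than in PBS, by enough to explain your gap, so find out which she used. If you use PBS, reimage the same cells in fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl at pH 8.0, and compare photons per frame and NeNA before merging. For high background or overlapping events, halve the probe concentration.

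- Sampling or rendering may differ. Sparse data can look stringy, especially after strict filtering, while too few localisations can also break up real strands. Reconstruct the first and second halves of each movie separately, as credible filaments should appear in both.

- Residual drift may be smearing your images. NeNA compares neighbouring frames, so it barely notices slow drift. Colour the localisations by time, and correct with fiducials or cross-correlation. Fourier ring correlation is a useful companion because it also reflects sampling.

- The preparations may differ. Growth rate, harvest density, fixation and permeabilisation all affect nucleoid shape. This becomes the main suspect if her filaments survive the matching test.

For the next run, prepare her protocol and yours side by side from one culture, fixing directly in the medium because pelleting or chilling first can rearrange nucleoids. Compare nucleoid width and area across three independent cultures before calling anything biological. If her fixed cells are still in the fridge, image those too.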